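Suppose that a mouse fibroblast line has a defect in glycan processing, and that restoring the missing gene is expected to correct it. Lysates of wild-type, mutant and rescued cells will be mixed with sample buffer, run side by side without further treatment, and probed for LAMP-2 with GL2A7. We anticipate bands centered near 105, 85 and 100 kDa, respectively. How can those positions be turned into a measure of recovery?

Start with what produces a band and what sets its position.

1. Each LAMP-2 molecule consists of a polypeptide and its attached sugars. Write its apparent mass as M = P + G, where P is the polypeptide's contribution and G is the apparent contribution of the glycans. Because G varies among molecules, the band is broad, and we measure its center.

2. Assume that P is the same in all three lines. This is reasonable for a defect in sugar processing, but it is an assumption. Subtracting one lane's M from another's then cancels P and leaves the difference in G.

3. We can measure M only if the antibody gives a signal. For GL2A7, that condition fails in mouse fibroblast lysates treated with PNGase F, where the lane goes blank. Laboratories do not all see this, so a design that used the enzyme would need its own check with a mock reaction and LAMP-1.

4. These lysates are loaded undigested, and since P cancels, there is no need to expose the core. GL2A7 recognizes LAMP-2 in such samples, including forms whose glycans are incompletely processed. The condition in step 3 is therefore met for all three lines.

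5. To obtain M, plot the logarithm of marker mass against migration distance over the relevant range, and read each band center from that curve.

6. The defect is M(wild type) − M(mutant), and the amount restored is M(rescued) − M(mutant). Divide the second by the first. The anticipated values would give (100 − 85) / (105 − 85) = 0.75. This describes recovery of apparent size, since glycans do not slow a protein in strict proportion to their true mass.

Run the three lysates with GL2A7 as intended, and report that ratio as the fraction of the size difference restored.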